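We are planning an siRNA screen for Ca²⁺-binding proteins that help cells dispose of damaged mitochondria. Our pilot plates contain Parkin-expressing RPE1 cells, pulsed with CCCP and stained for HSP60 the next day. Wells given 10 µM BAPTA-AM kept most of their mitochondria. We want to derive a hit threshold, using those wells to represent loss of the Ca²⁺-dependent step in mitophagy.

Begin with what makes mitochondria disappear. They must be selected, then degraded by general autophagy. As a rough model,

clearance rate ∝ S × F,

where S represents the mitophagy-specific steps and F is autophagic flux. Dividing by the vehicle condition gives

relative rate ≈ (S/S₀) × (F/F₀).

The pilot therefore reports on S alone only if F ≈ F₀. Because 10 µM BAPTA-AM can suppress F, your benchmark may be inflated, and a threshold based on it could discard real hits.

F needs its own measurement. LC3-II is continually made and destroyed, and bafilomycin A1 stops its destruction. Thus, using loading-normalized blots,

F = LC3-II with bafilomycin − LC3-II without it.

Apply 200 nM bafilomycin for about 2 h at 0, 2.5, 5 and 10 µM chelator, each with and without CCCP, loading as in the pilot. Base the threshold on a dose that reduces clearance while keeping F/F₀ near one. The likeliest is 5 µM, although the evidence is thin enough to require this check. If none qualifies, chelation cannot supply your benchmark.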